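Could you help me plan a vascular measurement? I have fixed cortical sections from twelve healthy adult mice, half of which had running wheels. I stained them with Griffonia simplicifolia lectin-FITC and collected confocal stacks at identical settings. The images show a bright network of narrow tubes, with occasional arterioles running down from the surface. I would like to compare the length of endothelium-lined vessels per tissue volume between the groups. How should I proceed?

The usual starting point is to trace the lectin-positive tubes as endothelium, and that is the right choice for your images.

I would question that reading in rat brain arterioles dissociated with Liberase TM and trypsin. In those suspensions, the lectin can label smooth muscle while leaving CD31-positive endothelium unstained. The evidence is thin and laboratories report mixed results, so anyone using such digests should check with a CD31 co-stain. You have sections of mouse brain, where this lectin is an established endothelial label, so you can follow the ordinary workflow.

1. Code the files so that you do not know which animals had wheels. Select matching cortical regions and depths using a fixed sampling rule.
2. Check that staining extends through the depth you intend to analyze, and exclude folds, tears and the pial surface.
3. Subtract background and apply the same thresholding procedure to every stack. Overlay several masks on the originals to see that faint vessels survive and neighboring vessels stay separate.
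4. Remove specks and any isolated, finely branched cells, since the lectin can also bind microglia.
5. Fill hollow lumens, reduce the vessel masks to centerlines, and sum their lengths using the calibrated voxel dimensions.
6. Divide total centerline length by the tissue volume analyzed, giving millimeters of vessel per cubic millimeter.
7. Average the fields within each mouse, then compare the groups with the animal as the unit of replication.

Report the outcome as lectin-labeled vessel length density, with individual animal values and a confidence interval for the difference. Spend most of your effort on consistent sampling and segmentation, because those will have the greatest influence on this comparison.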